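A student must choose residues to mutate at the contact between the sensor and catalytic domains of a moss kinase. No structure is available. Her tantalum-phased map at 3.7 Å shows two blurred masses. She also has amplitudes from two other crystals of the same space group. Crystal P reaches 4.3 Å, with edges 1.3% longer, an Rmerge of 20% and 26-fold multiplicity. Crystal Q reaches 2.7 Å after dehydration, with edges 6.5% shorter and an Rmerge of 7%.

**Which crystal should she average with first, and why?**

She should use P. Averaging needs matching density and a nearly correct operator. Q has lost about 18% of its volume, so its domains may have moved in ways that one operator cannot describe. P probably retains the conformation, and its Rpim is only about 20%/√25 = 4%. She should mask tentative helices, refine a near-identity operator and check for improved connectivity, since cell difference is only a rough guide.

**Can she pick residues from that map?**

She cannot, because it is unlikely to show side chains. She should cut out each domain's improved density and place the pieces separately in Q by molecular replacement. If they adjoin sensibly and their combined phases make both domains interpretable, she can build, confirming with Rfree.

**Which contacts should she then mutate?**

She should fit the refined domains individually back into the averaged map and favour contacts plausible in both arrangements. A contact found only in Q could be a product of dehydration.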